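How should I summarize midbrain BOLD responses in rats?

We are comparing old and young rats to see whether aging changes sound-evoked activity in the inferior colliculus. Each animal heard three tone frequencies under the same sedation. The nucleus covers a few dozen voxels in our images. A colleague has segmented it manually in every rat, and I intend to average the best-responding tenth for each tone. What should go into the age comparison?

Averaging the best voxels within manual segmentations is customary, but it assumes that segmentation shifts both groups equally. If anatomy or activation spread changes with age, a slightly wider border could boost one group alone. With so few voxels selected, that could account for your whole effect.

Register a common rat atlas mask to every animal, and have the manual masks drawn blind to age. Choose your primary analysis now. Within each mask, extract the top 10% by each tone's t-statistic, the top 10% by one all-tones F-test, and the full average. Compare tones using the F-selected set. Express responses as 100 × mean tone coefficient / mean baseline of those voxels.

Concentrate on the border. With animals, model and selection rule unchanged, compute manual minus atlas for each rat and test that quantity between ages. Tabulate every age difference with its confidence interval. If they conflict, examine mask volumes, alignment, temporal signal-to-noise and stray voxels.

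The evidence is scant and comes from humans, and it doesn't establish that atlases are better. Claim an age effect only if both borders give a similar direction and size.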